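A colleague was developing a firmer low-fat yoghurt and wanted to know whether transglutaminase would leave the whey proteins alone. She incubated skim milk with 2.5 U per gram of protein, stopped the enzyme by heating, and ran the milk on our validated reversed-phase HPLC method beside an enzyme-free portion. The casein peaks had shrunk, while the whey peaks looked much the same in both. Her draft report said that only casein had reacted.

The casein result stands, but the whey conclusion needs more evidence. Cross-linked products probably elute beneath the whey peaks, which can hold steady or grow while the monomers disappear. Validation on ordinary milk never tested this. The size of the bias is unknown, so she needs to separate the proteins by a different principle.

She should prepare milk at 0, 1, 2 and 2.5 U/g, incubating and inactivating every portion identically, and keep some unheated milk to reveal the effect of heat. The decisive step is to run them all on non-reducing SDS-PAGE, using a 4–20% gradient gel with milk protein standards. If the β-lactoglobulin or α-lactalbumin monomer band fades as the dose rises, that protein is being modified, whatever its peak does. Putting a percentage on the loss requires calibrated densitometry.

Her process may indeed spare the whey proteins, but she can say so only if the independent measurement is precise enough to exclude a loss that matters. Meanwhile, the draft should list the areas and describe preservation as unconfirmed.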